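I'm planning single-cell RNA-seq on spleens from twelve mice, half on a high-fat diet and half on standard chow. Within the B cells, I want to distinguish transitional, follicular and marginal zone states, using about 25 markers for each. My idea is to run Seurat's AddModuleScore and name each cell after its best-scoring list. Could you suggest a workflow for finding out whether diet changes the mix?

Change the scoring step. Seurat's scores aren't reliably comparable between lists, even after control subtraction. In human B cells, one signature can win across several related states, and the same behavior here would distort your diet comparison.

Start with Adjusted Neighborhood Scoring (ANS). Put the normalized B cells from all twelve mice in one matrix. For each marker, ANS subtracts the mean of 100 control genes closely matched to that marker's average expression, then averages these differences over the list. It drops markers among the 50 most expressed genes because they lack suitable controls. Give each cell the label with the highest score.

ANS usually labels related human states more accurately, but that advantage hasn't been established in mice. To check it, identify some cells independently, for example with barcoded antibodies against CD93, CD21 and CD23. Under both methods, average each signature overall and within those groups. Unequal overall means, with one list winning every group, are the warning sign.

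If each group's own signature wins under ANS, use those labels to calculate proportions per mouse.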